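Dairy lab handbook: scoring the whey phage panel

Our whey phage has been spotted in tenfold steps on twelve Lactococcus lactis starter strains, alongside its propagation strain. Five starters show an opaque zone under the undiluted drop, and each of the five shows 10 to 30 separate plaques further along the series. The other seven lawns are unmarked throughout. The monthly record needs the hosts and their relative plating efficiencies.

1. Check that each zone dilutes out into plaques. A zone without them would leave replication unresolved and call for measuring titre change in broth. All five starters have plaques, so that test is unnecessary.
2. Score those five as hosts, because plaques demonstrate repeated infection cycles.
3. Divide each count by the volume spotted in millilitres and the dilution to obtain the titre. Divide this by the propagation strain's titre so that plating efficiencies share one reference.
4. Enter the other seven as "no effect in the spot assay", which states what was observed.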